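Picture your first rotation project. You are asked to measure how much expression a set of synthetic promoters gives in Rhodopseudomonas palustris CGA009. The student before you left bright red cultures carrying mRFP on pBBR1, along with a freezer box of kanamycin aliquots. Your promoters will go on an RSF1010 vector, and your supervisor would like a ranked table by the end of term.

Start with gentamicin, at 300 micrograms per milliliter. Why, when those cultures look so good? Because kanamycin handles that particular plasmid well. Move to RSF1010, or carry lacZ, and chromosomes can outnumber plasmids in a growing flask.

The evidence is modest, so test it. Ask how fast each drug stops wild type, and whether anything returns after ten days on drug-free plates. Then take the very construct you will use and run qPCR on total cellular DNA. Divide marker copies by chromosomal dxs copies. Under one, fix selection before ranking anything.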